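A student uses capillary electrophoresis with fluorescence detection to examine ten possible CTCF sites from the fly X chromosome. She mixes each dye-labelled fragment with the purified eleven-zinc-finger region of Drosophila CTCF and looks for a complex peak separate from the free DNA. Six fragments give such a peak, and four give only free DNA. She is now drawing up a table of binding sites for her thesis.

1. The usual reading scores a missing complex as a non-binding site, which risks false negatives here. Why?

The finger region by itself can fail to bind sites that whole fly CTCF recognises. This limitation belongs to the protein, so replacing a slab gel with a capillary does not remove it. Her four fragments remain undecided.

2. What experiment would decide them?

She should fuse the complete coding sequence to GST and express it in E. coli, where active protein is obtainable despite its size of roughly 120 kDa. Having checked that it is undegraded, she should titrate it against each fragment, with a proven site, irrelevant DNA and plain GST as controls. She can enter "not bound" only if no amount gives a complex while the proven site does.

3. Suppose a fragment binds only the complete protein. What goes in the table?

With clean controls, she enters "bound in vitro". She cannot conclude that regions outside the fingers touch DNA, since the shorter protein might simply fold poorly. There is also no dependable miss rate, so each undecided fragment needs its own retest.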